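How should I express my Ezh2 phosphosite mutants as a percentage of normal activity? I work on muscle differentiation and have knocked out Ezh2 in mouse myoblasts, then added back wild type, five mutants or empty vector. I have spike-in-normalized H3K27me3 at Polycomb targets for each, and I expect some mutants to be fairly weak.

**Best answer:** Add a parallel rescue with catalytically dead Ezh2 and make that 0%. Calculate 100 × (mutant − dead)/(wild type − dead), after confirming that every construct expresses and joins PRC2 comparably.

The paralog Ezh1 can rise after knockout and fall when Ezh2 returns, whether active or inactive. Empty-vector cells may therefore carry compensating methylation that your rescues lack, and subtracting it shortchanges weak mutants most. The evidence is correlative and may not extend to myoblasts, so blot Ezh1 and compare both baselines. If they agree, either will do.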